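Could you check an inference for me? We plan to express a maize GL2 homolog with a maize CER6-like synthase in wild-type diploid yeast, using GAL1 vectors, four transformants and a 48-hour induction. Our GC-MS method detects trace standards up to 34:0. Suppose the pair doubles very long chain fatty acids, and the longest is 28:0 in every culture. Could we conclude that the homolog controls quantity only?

Most people would ask whether the instrument misses longer chains, but your standards answer that. I'm more concerned that "only" describes everything a protein can do, while you will watch it in a single setting. Conditions that reveal one activity can leave another hidden. Your doubling would make the assay look sound, and you might then deny the homolog an elongation cycle that it can support.

So no, you couldn't. Maize pairs that merely raise amounts after 48 hours under GAL1 can make 30:0 under another regime, though the reason is unknown. Move both genes behind GPD on high-copy plasmids and grow the same diploid in selective glucose at 30°C for 72 hours. Look for a longer product absent from the empty-vector and both single-gene controls, then repeat in a second diploid. Until then, report your promoter, medium, time and host, and say that they may conceal extension.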